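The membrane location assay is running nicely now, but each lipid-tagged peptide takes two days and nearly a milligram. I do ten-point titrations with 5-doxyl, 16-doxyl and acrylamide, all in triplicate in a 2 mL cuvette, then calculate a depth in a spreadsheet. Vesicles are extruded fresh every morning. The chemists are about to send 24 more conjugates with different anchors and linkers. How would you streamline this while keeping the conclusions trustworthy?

I'd screen all 24 in a reduced assay and reserve full titrations for about five representative or surprising conjugates. Use zero plus two concentrations per quencher, first checking that this subset of your existing data preserves the ranking.

Move to 200 µL in a UV-capable plate reader or microcuvette. At 5 µM, duplicates need roughly 50 µg of a 3 kDa peptide. Extrude weekly, refrigerate fluid-phase vesicles under argon, and check their size before use.

Validate the format on two previously measured peptides and include them in every run, alongside peptide-free blanks and solvent-matched controls. Repeat with a second vesicle batch, and confirm binding independently for each conjugate, since weak binding mimics shallow insertion. Report emission maxima, acrylamide protection and doxyl ratios, which are more defensible than absolute depths. If only 16-doxyl quenches, have the spreadsheet withhold both ratio and depth, because that label may be looping up to a surface tryptophan. Locate those residues from acrylamide protection and spectral shifts.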